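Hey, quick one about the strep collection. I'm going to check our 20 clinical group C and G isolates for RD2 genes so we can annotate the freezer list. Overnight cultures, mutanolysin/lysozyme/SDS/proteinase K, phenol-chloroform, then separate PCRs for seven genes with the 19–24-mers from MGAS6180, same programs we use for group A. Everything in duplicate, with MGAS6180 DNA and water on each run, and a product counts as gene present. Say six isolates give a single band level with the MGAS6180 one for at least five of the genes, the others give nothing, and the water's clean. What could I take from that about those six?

Suppose we label those six as positive and later find we were wrong. What could have slipped past the controls? One candidate is that group A primers amplified unrelated DNA in group C or G genomes, which neither MGAS6180 nor water would reveal. For one gene, that takes two accidental priming sites, facing each other at just the right distance. For our result, it has to happen with at least five different primer pairs, each giving a single band of the right size, in the same six isolates and none of the other fourteen. That's very unlikely. These streptococci are close relatives that exchange mobile DNA, and RD2 is a conjugative-type element, so shared genes explain the pattern much more easily.

We could also have real RD2 sequence from the wrong source, say MGAS6180 DNA getting into the preps during extraction. The water wouldn't see that, and duplicate PCRs would repeat it. But we'd need enough contamination to support five or more reactions in six preps while leaving fourteen entirely blank. Stray contamination tends to give faint, patchy bands, and nothing here points that way.

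The blanks are less informative. A primer-site mismatch can hide a gene that's present, and a poor prep can blank a whole isolate. Our six clearly contain amplifiable DNA, so for them this only limits what we say about the one or two missing products.

So we can take it that those six carry homologues of the RD2 genes that amplified, most likely as part of an RD2-like element. Let's annotate them as PCR-positive, gene by gene, and record the blanks as not detected. Separate PCRs don't establish that the genes are linked, intact, expressed or transferable, so those claims would need further work, but the result is good enough for the freezer list.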